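Antibody 11G2 barely stains dying T cells, although its target, the protease ADAM10, is increasingly active on them. A lipid that surfaces during cell death probably tips the recognised region against the membrane. Titrating the antibody or recalibrating the cytometer cannot correct for a hidden site.

Imaging users face something similar with alpha-synuclein. As it aggregates, one antibody reports emptied nerve terminals while another, binding farther from the aggregate core, still finds protein. Possibly the first has lost access. Both cases warn that a signal can fade because of what a molecule is pressed against.

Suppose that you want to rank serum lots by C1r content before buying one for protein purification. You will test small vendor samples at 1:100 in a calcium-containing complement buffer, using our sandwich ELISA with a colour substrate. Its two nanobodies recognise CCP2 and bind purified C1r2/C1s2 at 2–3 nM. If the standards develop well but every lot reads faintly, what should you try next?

Consider how standard and sample differ: the target is alone in one and bound to companions in the other. When companions occupy the approach to a site, stronger detection does little good. C1q and C1s may be doing to CCP2 what the membrane and the aggregate are thought to do above. You could reject perfectly good lots containing tens of micrograms of C1r per millilitre.

Those other cases call for a different probe, but here you can release the target. CCP2 nanobodies can fail in serum despite their affinity, probably because the calcium-dependent C1 complex screens their epitopes, and a hundredfold dilution cannot be trusted to separate it. We recommend repeating the assay in PBS with 0.05% Tween-20, 0.5% BSA and 5 mM EDTA, without calcium, capturing for two hours at 37 °C. Run serum and purified C1r in both old and new buffers. If only serum improves, rank the lots in the EDTA buffer, diluting further as the curve requires.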